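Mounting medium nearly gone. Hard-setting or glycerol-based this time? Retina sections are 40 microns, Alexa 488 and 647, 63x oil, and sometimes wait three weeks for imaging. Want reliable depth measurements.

I'd buy glycerol-based, non-setting medium. Hard-setting media shrink as they cure and can flatten a 40 micron section, which directly affects your depth measurements. Three weeks is a manageable wait for Alexa 488 and 647 on sealed, refrigerated slides.

My pick would be SlowFade Glass, whose refractive index of about 1.52 matches immersion oil, keeping the signal sharp and the z scale accurate through the section. SlowFade Diamond or 90% buffered glycerol with 0.5% n-propyl gallate also works, but the lower index makes depths read roughly 3 to 10% too large, depending on the medium. As a first correction, multiply measured depth by the medium's index divided by the oil's. I'd avoid original Vectashield, which can dim Alexa 647.

Use #1.5H coverslips and a spacer slightly thicker than the tissue, around 50 to 60 microns, so nothing presses on it. If the sections are free-floating, mount them directly on the coverslip, since any gap uses up working distance. Let them equilibrate in medium for 30 to 60 minutes, replace it with a fresh drop, and seal the edges completely. Store them flat and dark at 4°C. A 10 minute post-fix in 4% formaldehyde after staining, followed by a good wash, helps keep the antibodies in place during storage.

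Let slides reach room temperature before imaging to limit focus drift, then use a pinhole of 1 Airy unit and z steps of about 0.3 microns. Measure one section on day one and again at three weeks to confirm that thickness and signal hold. Finish any ongoing comparison in the old medium, because switching can shift the measurements.

Hard-setting ProLong Glass is the better choice if slides must travel or keep for months and absolute thickness matters less.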